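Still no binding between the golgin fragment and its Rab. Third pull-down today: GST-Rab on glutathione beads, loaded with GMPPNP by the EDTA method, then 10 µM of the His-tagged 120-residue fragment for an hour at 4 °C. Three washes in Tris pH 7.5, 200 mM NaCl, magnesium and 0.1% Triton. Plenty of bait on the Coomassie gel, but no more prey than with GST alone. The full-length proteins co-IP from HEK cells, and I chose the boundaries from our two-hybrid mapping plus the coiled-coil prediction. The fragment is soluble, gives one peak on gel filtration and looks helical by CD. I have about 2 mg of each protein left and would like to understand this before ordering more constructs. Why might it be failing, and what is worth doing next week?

Most likely the complex is falling apart during the washes. Rabs often bind golgins with micromolar affinity and fast off-rates, which two-hybrid and full-length co-IP can tolerate better. Next I'd suspect poor nucleotide loading, and then a fragment that is helical but lacks a stable dimer or part of the site.

Check loading first by HPLC or anion exchange of the released nucleotide, or by binding to a known effector. GMPPNP competes poorly with residual GDP, so if loading is low, repeat the exchange with alkaline phosphatase to destroy the GDP, then restore 5 mM magnesium.

Then test binding without washing. Mix the proteins at about 50 µM each in 100 µL, with 100–150 mM NaCl and magnesium, and run analytical gel filtration against each alone and a GDP control. That takes about 0.25 mg of GST-Rab per run. A GMPPNP-dependent shift settles it, but weak complexes can separate on the column, so follow a negative with BLI or SPR, titrating the fragment to about 100 µM. Keep about 0.2 mg of fragment for SEC-MALS, since one peak doesn't establish a dimer.

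If it is monomeric, extend it or add a GCN4 zipper in heptad register. If it is dimeric and active Rab still won't bind, add 20–30 residues at each end and move the His tag.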